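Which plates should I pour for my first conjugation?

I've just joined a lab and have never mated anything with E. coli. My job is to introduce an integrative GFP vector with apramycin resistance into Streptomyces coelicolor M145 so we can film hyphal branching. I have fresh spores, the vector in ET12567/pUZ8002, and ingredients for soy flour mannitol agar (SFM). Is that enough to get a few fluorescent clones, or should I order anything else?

What you have is enough. With an untested isolate, SFM sometimes produces no exconjugants, and you would want casein starch agar and a second donor from the outset. Your recipient is M145, however, for which SFM is the well-established mating medium. It also restricts methylated DNA, so the nonmethylating ET12567 is the right donor.

Pour SFM with 10 mM MgCl₂. Grow the donor to mid-log phase with its antibiotics, then wash it twice to remove them. Heat roughly 10⁸ spores in 2×YT broth at 50 °C for ten minutes, let them cool, combine them with the donor and plate the mixture. After 16–20 hours at 30 °C, cover each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1.25 mg apramycin. A parallel mating without the vector should give no resistant colonies.

Expect colonies within about a week. Restreak several on both antibiotics and confirm integration by PCR. Before filming, look at untagged M145 under the microscope so that you know its background fluorescence.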